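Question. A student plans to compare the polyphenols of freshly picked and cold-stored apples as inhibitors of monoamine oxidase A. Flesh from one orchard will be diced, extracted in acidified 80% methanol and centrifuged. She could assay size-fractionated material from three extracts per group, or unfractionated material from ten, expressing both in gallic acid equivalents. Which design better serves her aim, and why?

Model answer. The larger design treats a loss of signal as the work of a single agent. When several things can cause that loss, the chosen agent's contribution is overestimated, however many replicates are run. Thus, in sugar-chain engineering, vanished lectin binding can suggest complete conversion even though unwanted chains also escape the lectin.

Here the lost signal is enzyme activity, and its second cause is the protein fraction. Clarified apple extracts contain substantial thaumatin-like protein, and this fraction inhibits monoamine oxidase A after isolation. Polyphenols would be overcredited, and any change in protein during storage could be mistaken for a change in them.

She should choose the fractionated design. She should check both groups for the Coomassie band near 33 kDa on reducing 15% SDS-PAGE, separate by non-denaturing gel filtration, and confirm that the polyphenol pools lack it. After assaying crude extracts and fractions against matched blanks, she should report protein potency in protein units and compare polyphenol pools using remeasured gallic acid equivalents.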